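How long must nothing happen before a result is negative? Glioma spheres moved into serum flatten whether or not they retain a gene that keeps them stem-like. Only weeks later may rare cells with the gene rebuild spheres, so a brief assay makes it look dispensable.

Likewise, bacteria surviving near a meropenem disk may need 40 hours to form colonies, and an overnight inspection misses them. In each case, observation ends before the slow responders have had time to declare themselves.

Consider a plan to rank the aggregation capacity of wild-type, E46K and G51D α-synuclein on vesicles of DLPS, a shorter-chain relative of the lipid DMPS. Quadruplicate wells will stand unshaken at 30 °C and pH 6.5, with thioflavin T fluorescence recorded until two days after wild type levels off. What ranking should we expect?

One sample sets the deadline for all, so anything slower will be undervalued. The mutants could be the late spheres or colonies, ranking low merely because they are unfinished.

On DMPS, these variants can stay flat or pause on false plateaus for 200–300 hours before reaching fifty or more times the wild-type signal. Nobody knows why, and on DLPS such a reversal is only a suspicion. Test it with a pilot of at least 400 hours, allowing 600, with wild type under 1% of detector range. Check circular dichroism and electron micrographs every 200 hours, since structure can shift without fluorescence changing. Let the slowest variant's last transition fix the duration.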